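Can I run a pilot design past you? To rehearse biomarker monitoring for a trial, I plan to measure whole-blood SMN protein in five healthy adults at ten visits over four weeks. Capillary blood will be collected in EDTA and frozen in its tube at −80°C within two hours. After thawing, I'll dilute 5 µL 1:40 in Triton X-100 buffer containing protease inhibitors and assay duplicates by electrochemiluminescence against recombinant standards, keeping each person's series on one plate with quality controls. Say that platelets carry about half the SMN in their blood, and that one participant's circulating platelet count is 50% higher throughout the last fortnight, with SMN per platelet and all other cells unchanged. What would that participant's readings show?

Your assay measures total SMN per volume of blood, so each cell type contributes its number multiplied by its SMN content. If baseline is 100 units, platelets supply 50 and everything else supplies 50. Raising the platelet count by half gives 75 plus 50, or 125 units.

The first thing I'd consider is whether that platelet SMN reaches the assay. Platelets can activate and clump during capillary collection, and some stick at the puncture site. However, you freeze the whole sample without discarding any fraction, and thawing followed by Triton should release SMN from single platelets and small clumps alike. Even losing a fifth of the platelets at every collection would only reduce the rise from 25% to about 22%. A clotted or poorly mixed tube could spoil one visit, but is unlikely to erase a sustained shift.

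The other question is whether the rise would be visible in this matrix. The 1:40 dilution reduces interference, and any constant proportional recovery error cancels within a person. Keeping the series on one plate also removes between-plate differences. If visit-to-visit scatter is roughly 10%, with about five visits in each fortnight, the uncertainty in the difference between means is roughly 6–7%, well below the expected change.

You should therefore see that participant's readings step up by about 25% and stay there through the last fortnight, with ordinary scatter around the new level, while the quality controls and other participants show no matching shift. This would be a real increase in whole-blood SMN concentration with no change in expression per cell, and in a trial it could resemble a treatment response. I'd take a blood count with differential on a fresh aliquot at each visit so you can recognise such changes.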